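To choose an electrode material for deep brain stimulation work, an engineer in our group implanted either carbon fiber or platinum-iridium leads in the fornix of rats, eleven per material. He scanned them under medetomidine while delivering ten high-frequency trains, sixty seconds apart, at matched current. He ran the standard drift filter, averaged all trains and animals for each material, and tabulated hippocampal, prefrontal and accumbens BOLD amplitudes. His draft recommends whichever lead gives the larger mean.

Data like these arise from brains that can answer the same stimulus in two ways. In roughly half of sessions, the opening train leaves the hippocampal signal raised long afterward, probably because of afterdischarges. The next two responses look small, late hippocampal responses are larger, and prefrontal activation may be weaker. Neither baseline correction nor deleting the opening train removes this.

If the states differ by D and occur in fractions p1 and p2 of the two groups, his comparison shifts by (p1 − p2) × D. At his group size, luck alone typically contributes about 0.2 × D either way. I would redo the analysis as follows.

1. Return to the traces before drift filtering, which can erase the sustained rise, and scale each to its initial baseline.

2. With the material hidden, measure how long the first hippocampal response takes to recover, and put a cutoff between the two clusters. This is the essential step. Label any repeat scan afresh, and do not split if only one pattern appears.

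3. Carry that label to all regions, since the accumbens may show no prolongation itself.

4. Count the states for each material. A lead that provokes afterdischarges more often is a finding, and could bias within-state comparisons, so retain the all-rat comparison too.

5. Compute 100 × (signal / baseline − 1) against the 12 seconds before each train.

6. Average trains five through ten into one value per rat and region, and inspect train one separately.

7. Fit amplitude ~ material × state. If only the prolonged class is large enough, analyze it alone and restrict the recommendation accordingly.

8. Repeat for time to peak.

Finally, verify that splitting narrows the spread after train one and that borderline sessions do not decide the winner. The marker is indirect and supported only by small samples, so record hippocampal field potentials if feasible.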